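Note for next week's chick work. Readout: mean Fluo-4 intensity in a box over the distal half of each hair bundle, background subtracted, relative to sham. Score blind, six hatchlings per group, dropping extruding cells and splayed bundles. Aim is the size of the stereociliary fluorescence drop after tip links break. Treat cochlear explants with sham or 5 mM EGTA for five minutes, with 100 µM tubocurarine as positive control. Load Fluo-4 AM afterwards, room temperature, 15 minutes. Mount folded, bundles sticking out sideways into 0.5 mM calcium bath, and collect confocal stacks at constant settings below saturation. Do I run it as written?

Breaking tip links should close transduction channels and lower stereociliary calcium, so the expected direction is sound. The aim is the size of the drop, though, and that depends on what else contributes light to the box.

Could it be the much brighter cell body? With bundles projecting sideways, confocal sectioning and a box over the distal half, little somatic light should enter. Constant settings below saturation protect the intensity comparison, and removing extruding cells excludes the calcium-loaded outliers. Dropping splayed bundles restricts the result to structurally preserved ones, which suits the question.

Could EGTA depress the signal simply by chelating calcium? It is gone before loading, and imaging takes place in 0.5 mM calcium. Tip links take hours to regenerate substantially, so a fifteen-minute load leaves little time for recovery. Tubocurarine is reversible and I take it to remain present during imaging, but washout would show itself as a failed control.

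Could some of the dye sit where it cannot follow the transduction channels? AM esters can load organelles as well as cytosol, and dye held there could stay bright after treatment and shrink the apparent drop. That would matter for a box over the cell body, with its mitochondria and vesicles. Stereocilia, however, are actin cores wrapped in plasma membrane and contain no such organelles. With the distal half projecting into the bath, the box lies clear of those compartments and close to where calcium enters.

Might the treated cells simply take up less dye? The ester crosses membranes without needing open channels, and both groups are loaded identically, so there is little reason to expect a large systematic difference. Six birds per group will show the ordinary scatter, and blind scoring guards against favouring dim bundles. Converting the result to calcium concentration would need calibration, but the stated aim is fluorescence relative to sham, which is what the plan measures.

Run it as written, with the distal bundle boxes and six hatchlings per group.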